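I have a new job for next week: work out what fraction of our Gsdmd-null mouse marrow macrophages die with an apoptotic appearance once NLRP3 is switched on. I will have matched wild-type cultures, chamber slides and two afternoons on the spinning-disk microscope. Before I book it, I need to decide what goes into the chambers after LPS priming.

Most people would reach for nigericin and a caspase-3/7 probe. But nigericin can bloat these knockouts while apoptotic caspases are running, and the probe lights up in pyroptosis too. I need 5 mM ATP for morphology, with probe signal ahead of propidium iodide as backing only.

Since labs disagree, I'll spend the first afternoon filming both triggers in both genotypes. ATP can cause blebs without NLRP3, so I'll include an NLRP3 inhibitor control. If probe-positive knockouts bloat with nigericin but shrink with ATP, and inhibition stops lasting fragmentation, I'll count using ATP.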